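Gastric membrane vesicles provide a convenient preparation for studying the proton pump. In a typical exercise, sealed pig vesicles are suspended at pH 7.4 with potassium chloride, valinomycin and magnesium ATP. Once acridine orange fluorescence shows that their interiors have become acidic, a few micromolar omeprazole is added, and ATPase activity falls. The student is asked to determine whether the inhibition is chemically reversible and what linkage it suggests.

Most workers would first add DTT and look for returning activity, and here that is the right choice. Reduction-resistant adducts, thought to involve benzimidazole carbon 2, are a concern when omeprazole reacts with protein at neutral pH without ever being activated by acid. These vesicles supply the acid themselves. The drug accumulates in their interiors, is activated there, and forms disulfides with cysteines on the luminal face of the pump. The neutral outer buffer does not alter this.

Remove free drug by pelleting or gel filtration, and measure potassium-stimulated ATPase activity. Incubate one portion with DTT and another with buffer, and carry uninhibited vesicles through the same treatments. Sample over time, since recovery depends on reductant concentration and access to the bond. Normalize each activity to protein content.

Calculate the recovered fraction as the activity gained after DTT divided by the activity originally lost. A substantial rise above the value measured before reduction demonstrates reversal and supports the usual conclusion that omeprazole was attached through a disulfide.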